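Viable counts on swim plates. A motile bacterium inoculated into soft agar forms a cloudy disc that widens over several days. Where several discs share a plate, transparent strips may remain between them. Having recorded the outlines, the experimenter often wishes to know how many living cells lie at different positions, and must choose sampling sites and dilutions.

Treat transparent agar as potentially crowded. Thin agar can hide cells, and swimmers may travel ahead of visible growth. For Bradyrhizobium diazoefficiens in 0.35% agar, expect roughly 10⁷ CFU/ml at 4 mm beyond the edge and 10⁸ between colonies. Projecting a steep exponential decline from an assumed visibility threshold can underestimate the outer count a hundredfold.

Sample from far outside inward, disperse the agar, and plate total dilutions of 10⁻² to 10⁻⁶ for clear sites. Divide colonies by the product of millilitres plated and total dilution. These guides rest on one strain, so measure other systems afresh.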